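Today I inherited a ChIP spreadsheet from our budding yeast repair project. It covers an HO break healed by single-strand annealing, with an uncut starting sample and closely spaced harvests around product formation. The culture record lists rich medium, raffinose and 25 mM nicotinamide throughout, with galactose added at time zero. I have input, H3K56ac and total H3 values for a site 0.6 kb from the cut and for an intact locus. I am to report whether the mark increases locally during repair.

Ordinarily I would just plot H3K56ac per H3, which can miss deposition when active sirtuins erase the mark as it arrives. These cells were in 25 mM nicotinamide the whole time, though, so that removal was already inhibited. I can go ahead with the normal calculation.

I will divide H3K56ac IP/input by H3 IP/input, scale to the uncut sample, and give each locus its own plot. The harvests are close enough to catch a brief peak. If one appears at the break without a match at the intact locus, I will report a local increase.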